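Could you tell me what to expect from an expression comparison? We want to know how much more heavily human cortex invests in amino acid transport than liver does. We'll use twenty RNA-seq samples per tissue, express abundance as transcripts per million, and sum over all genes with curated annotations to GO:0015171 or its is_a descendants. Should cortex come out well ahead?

Your total is taken over a list that a hierarchy assembles for you. Whenever that is done, a subgroup attached in the wrong place gets counted along with everything else, however accurate its individual records are. If the subgroup is concentrated on one side of a comparison, it creates a difference that more samples won't remove.

The subgroup to think about here is the ionotropic glutamate receptors. Humans have 18 such genes, and many are abundant in cortex and scarce in liver. If they enter your list, the ratio will be pushed towards cortex, and you will read synaptic signalling as amino acid transport. I can't give the size of that shift, which depends on their expression.

They can enter because the Gene Ontology itself can contain a false is_a link. Its 2025-03-16 release makes glutamate-gated ion channel activity (GO:0004970) a descendant of amino acid transmembrane transporter activity, though what these channels carry is inorganic ions.

Look for that link in your release, and read the other contributing terms to see that each requires an amino acid to cross the membrane. Exclude faulty terms and everything below them. Rebuild the list from direct annotations, since a previously propagated set may already contain the receptors, and only then calculate the tissue totals.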